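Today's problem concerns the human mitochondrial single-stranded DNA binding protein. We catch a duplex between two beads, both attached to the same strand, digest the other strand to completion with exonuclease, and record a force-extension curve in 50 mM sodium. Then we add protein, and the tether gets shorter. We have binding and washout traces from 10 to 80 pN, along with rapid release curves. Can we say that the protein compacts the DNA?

Think about when shortening would mislead us. In a force-melted duplex, the complement usually hangs slack beside the loaded strand. If a protein couples the two, they share the tension, and at 80 pN you lose about 0.05 nanometers per nucleotide with no compaction at all. But our complement has been digested. There is nothing to share the load with, so we can read the shortening as a change in the strand itself and do the ordinary analysis.

First, fit the bare curve to the extensible freely jointed chain, x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S). With kT at 4.11 pN·nm, you should get a contour length L near 0.565 nm per nucleotide, a persistence length p near 0.72 nm and a stretch modulus S near 800 pN. That is your baseline.

Second, at each force, subtract the protein-bound extension from the bare extension, both expressed per nucleotide. Expect the difference to be small at the highest forces, because the protein has to work against your pull.

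Third, find out how full the strand is. Washout gives you koff. The observed binding rate at concentration c gives you kon = (kobs − koff)/c, and the occupancy is c/(c + koff/kon). You need this because a sparsely coated strand gives a small signal even if each protein does a lot. If the protein never washes off, you cannot get occupancy this way, and a mutant that cannot oligomerize may help.

Finally, fit the curves recorded by equilibrating at high force and releasing quickly. These separate a change in contour length from a change in persistence length. Take care below about 10 pN, where bare DNA forms hairpins and a protein can lengthen the tether by opening them.

So yes, report compaction, and state the force and occupancy at which you measured it.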